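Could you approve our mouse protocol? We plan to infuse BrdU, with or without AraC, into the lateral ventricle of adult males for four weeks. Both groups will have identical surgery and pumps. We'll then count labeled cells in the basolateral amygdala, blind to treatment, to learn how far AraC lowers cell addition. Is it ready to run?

Surgical inflammation is the usual objection, but your groups share the same operation. I'd look instead at the tissue separating your source from your target. When a compound is removed while it travels, its concentration falls with distance, and prolonged delivery needn't extend its range. Here both label and inhibitor must travel inward from the ventricle, so you could get nearly empty sections in both groups and wrongly conclude that few cells are added.

In rats, ventricular BrdU and AraC act mainly on periventricular progenitors and appear to miss the medial amygdala, probably through clearance. For your species and nucleus this is only a suspicion, so pilot first. Take BrdU out of the pump and inject both groups intraperitoneally each day, at the lowest dose giving reliable counts without weight loss. Compare AraC with vehicle in your target and in a periventricular nucleus, and proceed only if counts fall in both.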